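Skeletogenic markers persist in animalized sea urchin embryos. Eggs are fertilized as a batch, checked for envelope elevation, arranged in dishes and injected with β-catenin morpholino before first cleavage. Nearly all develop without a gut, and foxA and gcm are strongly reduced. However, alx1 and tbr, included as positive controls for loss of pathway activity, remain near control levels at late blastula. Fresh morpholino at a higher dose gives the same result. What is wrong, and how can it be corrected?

The likeliest problem is injecting after fertilization. Fertilization triggers a burst of β-catenin translation, and a morpholino spares protein already made. Micromeres use β-catenin to activate pmar1, which represses hesC and thereby releases alx1 and tbr. In Paracentrotus lividus, about 20 minutes of translation is enough to activate both, whereas foxA and gcm need hours. A higher dose would not change this.

To correct it:

- Inject unfertilized eggs, then fertilize them.
- If that is impractical, inject mRNA encoding the cadherin intracellular domain (Δ-cadherin) immediately after fertilization. It sequesters existing β-catenin and should eliminate skeletogenic specification too. Titrate to the lowest dose giving hollow, ciliated embryos without mesenchyme or alx1 expression.
- If that construct is unavailable, overexpress GSK-3β or Axin to promote β-catenin degradation.
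- If only the later endomesodermal requirement matters, keep your protocol and use foxA and gcm as the controls.

The window may differ with your species and setup, so compare uninjected siblings with those injected before and after fertilization. Only the earlier injection should remove alx1 and tbr at late blastula. You can also check nuclear β-catenin and pmar1 at the 16- to 60-cell stages, with Δ-cadherin as a positive control. Don't rely on morphology, since both timings animalize embryos. After a late block, in situ hybridization may show patchy tbr in cells that fail to ingress.

Co-inject fluorescent dextran and collect only labeled embryos, although the strong loss of foxA and gcm makes uninjected escapers an unlikely explanation here.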